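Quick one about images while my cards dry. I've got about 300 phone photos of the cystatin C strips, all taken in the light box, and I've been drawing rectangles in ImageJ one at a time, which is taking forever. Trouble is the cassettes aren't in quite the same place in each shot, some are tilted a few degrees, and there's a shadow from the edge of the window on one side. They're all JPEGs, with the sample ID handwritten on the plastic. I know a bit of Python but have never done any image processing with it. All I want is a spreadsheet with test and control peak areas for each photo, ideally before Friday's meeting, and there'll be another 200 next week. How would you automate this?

I'd write one Python script that straightens each cassette, crops the window and measures the lines from an intensity profile. With OpenCV, SciPy and pandas, that's about a day's work.

- Find the cassette by thresholding a greyscale copy with Otsu's method and taking the largest contour. Get its corners with cv2.minAreaRect, order them consistently, and use cv2.getPerspectiveTransform and cv2.warpPerspective to map it to a fixed size.
- Crop the same rectangle from every aligned image, keeping the middle half or so of the membrane's width. That avoids the shadow if it runs along the side.
- Take the green channel, assuming red gold lines, and average across the strip to get a profile along the flow direction.
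- Fit a local baseline through the clear membrane on either side of each line, then calculate -log10(profile/baseline). Dividing by the baseline largely cancels any smooth shadow that remains.
- Locate the control with scipy.signal.find_peaks, then sum fixed-width windows over it and at the known offset for the test line. This measures faint and blank lines without mistaking noise for a peak.
- Write the filename, both areas and their ratio to a CSV, flagging missing controls and odd cassette dimensions.

I wouldn't bother with handwriting recognition. Have the script save numbered contact sheets showing each ID beside its crop and marked profile, then type the IDs in while checking the alignment. That should take under an hour.

Develop it on 20 photos you've already measured, including blanks and the worst shadows. The areas should track your ImageJ values, although the units will differ. JPEGs are fine, provided you use the originals.

If cassette detection is still unreliable after a couple of hours, use matplotlib's ginput to click both ends of each window and let the script do the rest. You'd get through all 300 in about half an hour, so Friday is safe.

For next week's batch, tape down a corner stop on dark card, lock the exposure and white balance, and add QR labels.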